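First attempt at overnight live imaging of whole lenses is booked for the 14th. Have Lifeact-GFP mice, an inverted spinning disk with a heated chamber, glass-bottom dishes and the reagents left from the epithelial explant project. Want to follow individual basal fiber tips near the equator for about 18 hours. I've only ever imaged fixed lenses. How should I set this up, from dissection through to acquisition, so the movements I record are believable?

Your main risks are drift, damage and culture artifacts, so rehearse overnight before the 14th.

1. Open the eye posteriorly in warm medium, leaving the capsule untouched. Discard lenses that cloud within two hours.
2. Use phenol red-free M199 with antibiotics, 0.1% BSA and about 1 ng/mL FGF2, far below the explant dose. Without FGF2, tips sprout extra protrusions, while 5 ng/mL or more suppresses normal ones.
3. Seat the lens equator down in a snug 2% agarose well reaching the glass, with fluorescent beads in the agarose.
4. Equilibrate for an hour at 37°C with humidified 5% CO2, overlaying mineral oil against evaporation.
5. Using a 40x silicone or water objective (with nonevaporating immersion fluid), take 30 µm stacks at 1 µm steps every 5 to 10 minutes at minimal power.
6. Register to the overlying capsule or epithelium, since beads reveal stage drift but miss lens rotation.

Finally, fix and compare with the cultured, unimaged fellow lens to check for photodamage. Even 1 ng/mL may dampen normal lamellipodia, so also compare with freshly fixed lenses.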